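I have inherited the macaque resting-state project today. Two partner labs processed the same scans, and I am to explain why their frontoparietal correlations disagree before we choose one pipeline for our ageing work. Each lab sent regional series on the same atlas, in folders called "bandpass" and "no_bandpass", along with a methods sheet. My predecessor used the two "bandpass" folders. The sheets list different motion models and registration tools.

I didn't run either pipeline, so those folder names are only claims. If one filter never ran, ranking the methods sheets would miss it. I'll first calculate each monkey's maximum absolute difference between each lab's two folders, where zero means the option did nothing. Then I'll plot spectra at the correct repetition time, looking for attenuation above the upper cutoff. If the labs differ, I'll filter both unfiltered sets identically and compare the paired gap in arctanh(r) before and after. Whatever survives needs separate tests of motion modelling and registration.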